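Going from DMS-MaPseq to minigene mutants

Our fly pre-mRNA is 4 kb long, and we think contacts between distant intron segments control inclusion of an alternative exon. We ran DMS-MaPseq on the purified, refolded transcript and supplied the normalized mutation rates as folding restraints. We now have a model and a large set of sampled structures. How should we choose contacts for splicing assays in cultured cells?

Best answer: Draw some from a prediction that has never seen your DMS data. Like SHAPE restraints, DMS restraints discourage pairing at modified bases. An intronic duplex that exists only during transcription or spliceosome assembly can be heavily modified in naked RNA. All your sampled structures inherit that bias.

1. Sample whole-transcript folds with and without restraints, allowing any pairing span.
2. List distant helices found in both, only with DMS, and only without it.
3. Give each list about a third of your constructs, choosing by pairing probability within it. Averaging across runs buries candidates unique to one.
4. Do not mark down the last list for modified adenines and cytosines or competing hairpins.
5. Build two disruptive mutants and their compensatory double. With wild-type activity set to 1, independent defects predict double = single A × single B. Look for activity clearly exceeding that value and each single.

Support for this strategy is limited and its false-positive rate is unknown, so let rescue in your minigene decide.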